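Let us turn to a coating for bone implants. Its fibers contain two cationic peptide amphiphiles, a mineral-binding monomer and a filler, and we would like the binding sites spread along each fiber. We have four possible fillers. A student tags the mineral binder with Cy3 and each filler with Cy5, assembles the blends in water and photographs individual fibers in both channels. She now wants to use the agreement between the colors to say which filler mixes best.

You might expect any dye effect to cancel, since she labeled every blend alike. But trading the dyes between monomers can change both the mean correlation and its distribution, even at 5 mol% with the tags far from the β-sheet segment. Probably each dye disturbs each monomer's interactions differently, although that explanation is unproven.

So begin by making both conjugates of all five monomers. That gives ten conjugates and eight co-assemblies. Premix in hexafluoroisopropanol, dry, and redissolve in dilute acid. Add base slowly until the circular dichroism near 220 nm levels off, and work there, because leftover micelles distort the measurements to come.

Next, compute the normalized cross-correlation at zero shift for each fiber, with a separate histogram for each assignment. Here is the decisive check. Does trading dyes reorder the fillers, or move a mean about as far as the fillers differ? If so, use the pictures only to spot self-sorted fibers or large blocks. Extra fibers will not remove the bias, and averaging assignments may not either.

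Now leave the dyes out. Measure plateau circular dichroism across compositions at one total concentration, and calculate θmix − [xθA + (1 − x)θB]. Here x is the binder's mole fraction, and θA and θB are the pure binder and filler signals. A deviation beyond replicate error suggests mixing. Additivity suggests segregation, unless the pure signals are too similar to tell.

Finally, dilute unlabeled equimolar blends and pure fibers 100-fold into D2O, checking that the fibers survive. Provided their masses differ, you can follow each monomer's fully deuterated fraction by mass spectrometry from minutes to days. Fit f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), where a is the fast fraction. Mixed partners approach similar kinetics, while segregated partners stay distinct.

Rank the fillers qualitatively where these two measurements agree. Imaging adds support only if its order survives the trade and matches theirs.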